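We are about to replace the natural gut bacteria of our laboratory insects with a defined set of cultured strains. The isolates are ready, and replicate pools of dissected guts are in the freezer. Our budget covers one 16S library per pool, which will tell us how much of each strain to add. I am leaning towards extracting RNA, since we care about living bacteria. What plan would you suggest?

Spend the budget on DNA. Although it includes dead cells, you will dispense bacteria by number, and RNA weights them by their ribosomes. That can exaggerate the dominant member or change which ranks first. Wrong proportions alone can push survival below that of germ-free insects.

Rescale your chosen taxa's mean DNA abundances to total 100%, equalize the cultures' viable densities, and use those percentages as volumes. Laboratories report mixed findings, so confirm in your insect that survival and weight resemble those with natural bacteria, keeping a germ-free group to reveal harm.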